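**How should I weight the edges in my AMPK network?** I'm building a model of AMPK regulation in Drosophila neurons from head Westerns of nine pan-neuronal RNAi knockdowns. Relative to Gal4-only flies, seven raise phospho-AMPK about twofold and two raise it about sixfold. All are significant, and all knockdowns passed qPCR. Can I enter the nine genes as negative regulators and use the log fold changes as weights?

Fix the baseline before fitting, because seven of those edges may not exist. A neuronally driven hairpin can give two to three times the usual head phospho-AMPK even with no target in the fly. Your weights would credit that to each gene. Adding undriven lines or second hairpins would not separate the two contributions, and neither does qPCR.

Repeat the crosses with your driver also expressing a non-targeting hairpin, such as one against GFP, built like your library lines and in the same background and site. Include Gal4-only flies, undriven flies and a few driven hairpins against unrelated genes. Grow them together and measure phospho-AMPK, total AMPK and a loading control on common gels. Using normalized signals, calculate:

weight = log2(knockdown / driven non-targeting control)

Test that contrast and carry its confidence interval into the model. Mark genes within the control hairpins' range as undetermined. Your sixfold pair is more promising, but verify both with mutants or tissue-specific CRISPR.

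Don't simply halve your existing values. The artifact has been characterized only narrowly, so obtain its size from your own GFP-to-Gal4-only ratio.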